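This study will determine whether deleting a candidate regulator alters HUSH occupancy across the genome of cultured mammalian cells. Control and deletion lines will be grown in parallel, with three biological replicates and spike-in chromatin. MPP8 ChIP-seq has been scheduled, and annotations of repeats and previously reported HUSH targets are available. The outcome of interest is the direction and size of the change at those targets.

**Primary measurement.** Endogenously tagged TASOR will be profiled alongside MPP8 in every condition. MPP8 alone is insufficient because its HUSH-independent binding, notably at TRIM28-bound LTRs, can increase at genuine targets that are losing HUSH.

**Site classes.** Control peaks will be designated TASOR/MPP8 or MPP8-only, regardless of H3K9me3. TRIM28 will be mapped, and targets stratified by its occupancy, H3K9me3 and repeat family. LINE-1 and LTR elements will not be pooled.

**Estimation.** Normalized log2(deletion/control) will be calculated per subunit and stratum. TASOR will determine conclusions about HUSH. Decreased TASOR with increased MPP8 will be reported as complex loss with greater independent binding. Parallel gains at TRIM28-bound, MPP8-only sites will support that interpretation.

**Supporting assays.** Immunoblotting and co-immunoprecipitation will assess subunit abundance and association. LINE-1 ORF1 protein will indicate silencing function.

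**Limits.** Prior evidence is confined to mouse embryonic stem cells, so agreement between subunits will be assessed directly and no correction factor applied. Should TASOR profiling fail, we will report MPP8 changes and leave HUSH occupancy at TRIM28-bound sites unresolved.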